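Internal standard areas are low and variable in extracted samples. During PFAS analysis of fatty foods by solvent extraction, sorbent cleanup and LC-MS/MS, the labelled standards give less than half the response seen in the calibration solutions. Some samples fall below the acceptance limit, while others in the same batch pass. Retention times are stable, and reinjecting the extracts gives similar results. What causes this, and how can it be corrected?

The most likely cause is ion suppression from co-extracted lipids, which varies with each sample's composition. Losses during preparation come next. Stable retention times and repeatable reinjections point to the extracts rather than the instrument, but cannot separate these two causes.

To distinguish them, spike one portion of a failing food with labelled standards before extraction and another just before injection, then compare both with a solvent standard at the same final concentration. A low post-extraction spike shows suppression, while a gap between the two spikes shows physical loss. More quickly, dilute a failing extract fivefold. If the dilution-corrected areas rise substantially, suppression is present.

For suppression, remove more fat or inject less matrix. Extract with acetonitrile, freeze the extract at -20 °C for at least two hours, centrifuge cold and decant promptly. Follow with dispersive C18 and PSA or a lipid-removal cartridge. Halving the sample mass also helps if detection limits allow. Finish each gradient with several minutes of high organic solvent so that lipids do not carry into later injections.

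For physical losses, spike before each stage to find the step responsible. Too much graphitised carbon retains long-chain PFAS, so reduce the amount and contact time. Fatty samples may need better homogenisation and a second extraction. Avoid evaporating to dryness, since an oily residue redissolves poorly, and keep the final extract at least 50% methanol in polypropylene vials. Losses that worsen with chain length suggest adsorption or poor redissolution.

If samples still fail, use weak anion exchange cartridges, loading the extract well diluted with water and eluting with about 1% ammonium hydroxide in methanol. Adding a separate labelled injection standard to every vial helps distinguish loss from suppression in future batches.

Isotope dilution corrects for both effects when each analyte has its own labelled analogue, but it cannot restore sensitivity. Samples below the acceptance limit should be diluted or re-extracted, and qualified if they fail again.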